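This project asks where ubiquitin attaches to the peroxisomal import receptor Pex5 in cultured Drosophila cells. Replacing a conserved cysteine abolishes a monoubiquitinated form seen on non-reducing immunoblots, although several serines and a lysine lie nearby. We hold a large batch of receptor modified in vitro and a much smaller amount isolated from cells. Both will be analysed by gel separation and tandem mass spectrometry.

Conventional mapping uses DTT and searches only lysine, which would destroy a cysteine linkage and overlook a serine one. We will omit thiol reductants and permit diglycine (114.0429 Da) on lysine, cysteine, serine and threonine. We will also omit iodoacetamide, whose double adduct has that mass.

The large batch will receive ordinary in-gel trypsin digestion, since abundant thioester and oxyester conjugates can yield identifiable peptides even after boiling. Cellular material will be denatured in room-temperature SDS, because partial loss on heating could make it undetectable.

Support for survival is narrow, so a ubiquitin-charged E2 and its charged active-site serine mutant will serve as process controls. Failure to identify either remnant will halt analysis until the preparation is corrected. Assignments will require accurate precursors, fragments excluding adjacent residues, and absence from uncharged material.

If controls pass but the receptor gives no site, loss during alkaline digestion will remain possible. We will then try Arg-C Ultra with Lys-C at pH 5 for 3 hours at 37 °C, benchmarking it on the controls because diglycine recovery is untested. Undetected sites will be reported as unresolved.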